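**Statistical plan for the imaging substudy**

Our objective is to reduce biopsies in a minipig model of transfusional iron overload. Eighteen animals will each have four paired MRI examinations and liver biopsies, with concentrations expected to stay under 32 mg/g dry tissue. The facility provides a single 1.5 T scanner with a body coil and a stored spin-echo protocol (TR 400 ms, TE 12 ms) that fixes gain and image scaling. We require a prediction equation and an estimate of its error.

**Predictor.** Mean liver signal alone will be the primary predictor. The conventional liver/muscle ratio corrects for scaling differences at the cost of carrying the muscle's variability. Our protocol leaves little to correct, so that cost may dominate, particularly at short TR and concentrations below about 34 mg/g. A gain from the ratio is expected only at TR 1200 ms, where it is slight.

**Measurement.** An analyst will position a region of approximately 10 × 10 mm within homogeneous liver on a central slice, excluding vessels and artifacts, and record its mean, S. An equivalent paraspinal region on that slice will supply the muscle value for a secondary analysis.

**Calibration.** We will fit ln(iron) = a + b × S, keeping S on its original scale and expecting b to be negative. As examinations are repeated, a mixed model will include animal as a random effect and allow residual variance to vary with signal. Estimated iron will equal exp(a + b × S).

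**Secondary analysis.** The case for liver signal alone rests on limited data from one scanner, and the size of its advantage is uncertain. We will therefore fit the same model to the ratio and compare residual scatter within our target range. The reference will be retained only if it lowers error. Rank correlation will play no part in this decision, because it can conceal differences in precision.

**Validation.** Each animal's four examinations will be omitted together and predicted from the remaining animals. Percentage differences from biopsy will be plotted against concentration and summarized as bias and limits of agreement.

**Stability and scope.** A phantom will be imaged on every scanning day. Since S has arbitrary units, any change of gain, coil, scaling or scanner will void the calibration and call for a reference or relaxometry. Use with surface coils, fibrotic livers or patients will require separate validation.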